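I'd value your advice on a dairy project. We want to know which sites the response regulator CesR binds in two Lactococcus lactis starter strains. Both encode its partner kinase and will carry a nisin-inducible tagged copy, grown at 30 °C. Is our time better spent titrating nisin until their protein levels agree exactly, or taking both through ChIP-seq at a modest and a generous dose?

Your titration would perfect the size of a protein pool while leaving its composition unknown. If only part of a pool is activated, and that part varies with genetic background, precise matching can still leave binding very unequal.

Here the unknown is the phosphorylated share of CesR. In streptococcal CovR, that share can differ about fivefold and obscure sites in either strain. Should CesR behave similarly, common targets would look unique to one starter. That is an extrapolation from thin evidence, on which labs differ, so check it as you go.

I would use both doses in both strains, since equal protein cannot assure comparable lists. Choose a nisin level that restores regulation and another about four times greater, confirming the increase by Western. Include replicates and untagged and uninduced controls. Run Phos-tag gels for every condition, keeping extracts cold and unboiled because phospho-aspartate is labile. A site passing the same threshold in each starter at either dose counts as shared. Interpret the others from their individual enrichments and the measured phosphorylation, examining promoter and non-promoter sites separately and drawing nothing about activity from peak numbers.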